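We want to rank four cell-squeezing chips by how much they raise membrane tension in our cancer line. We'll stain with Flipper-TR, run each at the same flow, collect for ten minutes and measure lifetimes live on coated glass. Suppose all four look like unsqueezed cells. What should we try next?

You are accepting a delay to spare a supposedly delicate signal. Such signals often withstand rough treatment, because only a detectable trace must remain. Ubiquitin's fragile linkage to cysteine can be identified by mass spectrometry after boiling and digestion, provided it is plentiful and reducing agents are omitted.

Here the gentle route may be what loses it. Ten minutes of recovery can erase the response, making different chips look equally ineffective.

Try timed fixation, since Flipper-TR differences can survive paraformaldehyde. Stain alive as planned, then fix within about a minute of squeezing, using 4% for 15 minutes at room temperature. Treat unsqueezed cells identically, along with a pair in full- and half-strength PBS. Rank the chips by relative lifetime shift only if the cells fixed while swollen read above their isotonic partners.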